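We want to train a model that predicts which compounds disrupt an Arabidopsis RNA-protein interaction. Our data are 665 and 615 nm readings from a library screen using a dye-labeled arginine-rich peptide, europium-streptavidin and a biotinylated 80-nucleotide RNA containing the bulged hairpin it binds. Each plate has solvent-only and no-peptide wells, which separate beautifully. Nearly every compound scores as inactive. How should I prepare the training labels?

Your inactive labels need verifying before any model learns them. No-peptide wells cannot show that an inhibitor could lower the signal. Streptavidin detection can yield bright, nonspecific signal even with biotin on the RNA, and long RNA can add binding outside the site. This is known from Tat-TAR and may not apply to your pair, so run a control plate.

1. Substitute labeled bulge-deleted RNA and labeled arginine-substituted peptide in turn. Each should move the 665/615 ratio toward background.
2. Titrate unlabeled partners. Wild types should suppress the ratio, and mutants should not.
3. If both tests pass, keep your data. Otherwise, treat the labels as unknown, because reweighting cannot recover inhibition that the assay missed.
4. To rebuild, try N-terminally FLAG-tagged peptide, europium anti-FLAG and a short 5′-Cy5 hairpin. Judge it by the same tests, even if it is much dimmer.
5. Rescreen once solvent and competitor wells give Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| above 0.5.

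Scale inhibition between those two controls, and confirm actives by gel shift before training.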